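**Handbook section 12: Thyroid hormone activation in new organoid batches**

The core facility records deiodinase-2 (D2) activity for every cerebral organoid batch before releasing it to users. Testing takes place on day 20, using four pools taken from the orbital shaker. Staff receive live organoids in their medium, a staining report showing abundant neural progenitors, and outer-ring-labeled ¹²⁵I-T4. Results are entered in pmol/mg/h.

The abundance of progenitors determines the assay. Such organoids can contain active D2 yet release no measurable T3, so testing medium could fail a sound batch. Retention of T3 is suspected but has not been demonstrated.

1. **Sonicate washed pools on ice**, so that detection no longer depends on export. Use 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose.
2. Set aside a protein sample before adding the cofactor, 20 mM dithiothreitol, which disturbs some protein assays.
3. **Include 10 nM unlabeled T3**, because deiodinase-3 could otherwise remove the product. Use more if T2 or reverse T3 appears.
4. React 50–100 µg protein with 2 nM T4 and 100,000 cpm same-day-purified tracer in 200 µL at 37°C. Run tissue-free blanks to capture nonenzymatic breakdown.
5. Establish a linear incubation time, starting with 1–3 hours. Keep T4 consumption under 20%, since depletion lowers the rate.
6. Recover product from the whole tube with two volumes of cold methanol, then centrifuge and run radiochromatography.
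7. Record capacity as 2 × blank-corrected T3 count fraction × pmol T4 ÷ (mg protein × hours), averaged across pools. The multiplier restores label lost as iodide.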